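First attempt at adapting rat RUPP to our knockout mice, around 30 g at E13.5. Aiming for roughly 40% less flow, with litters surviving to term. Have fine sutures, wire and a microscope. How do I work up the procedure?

I'd start by partially ligating the uterine and ovarian supplies over a removable wire spacer, leaving the aorta alone. Aortic constriction is unforgiving in mice and risks hindlimb paralysis and litter loss. Work it up in wild types of the same background, after practicing on cadavers and agreeing on the pilot and humane endpoints with your vet.

Use 1.5 to 2% isoflurane for maintenance, with preoperative buprenorphine (0.1 mg/kg subcutaneously) and local anesthetic, and hold body temperature at 37°C. Through a midline incision, expose one horn at a time under warm, wet gauze and count the fetuses. Tie 8-0 nylon around the vessel and wire, then withdraw the wire and confirm that flow returns. Place the ovarian ties between ovary and horn, preserving the luteal supply that maintains pregnancy. Spare the veins where you can. Close in two layers, give 0.5 ml warm saline, and continue analgesia for 48 hours.

Spacer size needs finding empirically. Try about 0.08, 0.10 and 0.15 mm in three or four dams each, starting loosest, alongside shams with loose ties. Measure perfusion by Doppler or laser speckle before tying, ten minutes afterward and at E17.5 to E18.5. Choose in advance when the 40% should apply, because the rat figure reflects several days of compensation and the initial drop can be much larger. If you can't borrow imaging, fetal weight can guide severity, but won't establish a flow reduction.

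Choose the setting that gives smaller fetuses with most surviving, then confirm that a separate group delivers. If litters die, widen the spacer, constrict only the ovarian ends, or operate at E14.5. If little changes, tighten it. Aortic plus ovarian constriction is the alternative if matching the rat procedure is essential.

Pilot a few knockouts before committing, since they may tolerate less, and include shams of both genotypes. Weigh dams daily, as weight loss after the first day or two often signals resorption.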